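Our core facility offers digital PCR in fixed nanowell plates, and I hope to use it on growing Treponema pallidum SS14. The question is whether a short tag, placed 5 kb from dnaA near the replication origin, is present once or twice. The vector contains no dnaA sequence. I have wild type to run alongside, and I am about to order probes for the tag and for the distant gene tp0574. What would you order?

Order dnaA as your reference, plus an assay for the native insertion site. With droplets, single-copy SS14 loci near the origin read about one-third to two-thirds too high against tp0574, and nearby dnaA removes most of an insert's excess. Should that bias carry over to nanowells, one tag could pass for two. Digest to separate tandem copies, calculate −ln(negative wells/total wells) for each assay, and divide tag by dnaA at equal input. Compare this with site/dnaA in replicate, identically harvested wild type, and pursue duplication when the tag consistently exceeds that range.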